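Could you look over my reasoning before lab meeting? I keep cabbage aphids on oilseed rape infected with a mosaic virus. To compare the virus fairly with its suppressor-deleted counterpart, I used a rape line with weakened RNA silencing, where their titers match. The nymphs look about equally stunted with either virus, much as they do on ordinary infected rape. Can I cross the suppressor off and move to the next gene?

Not yet. Weakened silencing can change why aphids are stunted, so those similarities vindicate neither your line nor your conclusion. Run both viruses and mocks in both hosts. Measure phloem ingestion with electrical penetration graphs, and test whether growth rates rebound on healthy ordinary rape, always against corresponding mocks. Aphids that feed less and rebound were deterred. Those that feed fully and never rebound were probably poisoned. Leave other outcomes open. Exclude the suppressor as the necessary trigger only if the deletion virus recreates the mechanism of intact virus in ordinary rape.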